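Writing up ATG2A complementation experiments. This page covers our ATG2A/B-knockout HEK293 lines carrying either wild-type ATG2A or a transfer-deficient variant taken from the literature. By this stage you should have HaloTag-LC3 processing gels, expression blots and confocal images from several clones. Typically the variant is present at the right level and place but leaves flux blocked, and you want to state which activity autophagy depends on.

1. Look up tethering data for the exact variant under conditions relevant to yours. Blots and images cannot show that it grips a second membrane. One unquantified in vitro report suggests that some transfer mutants do this badly, which warrants a check without making transfer dispensable.
2. If there are no data, compare purified variant and wild type for recruitment of fluorescent liposomes to membranes on beads. Use several concentrations, because excess protein can mask a defect. Include a protein-free sample, because native vesicles can bind liposomes themselves.
3. Assay transfer with matched lipids, vesicle sizes and partners. Use donors containing 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent. This cannot replace step 2, since poor tethering also depresses the signal.
4. Attribute failed rescue to transfer only when tethering survives and transfer does not. Otherwise report that the residues serve a function beyond targeting, which could be transfer, tethering or both. Extra clones cannot decide this, because all carry the same protein.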